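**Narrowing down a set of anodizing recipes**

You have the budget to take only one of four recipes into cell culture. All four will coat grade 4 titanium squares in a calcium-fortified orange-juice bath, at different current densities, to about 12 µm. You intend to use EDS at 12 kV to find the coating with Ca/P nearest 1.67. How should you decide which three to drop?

**Risk:** An intact face can give a Ca/P several tenths above that of a polished cross-section. The mostly hydroxyapatite coating may then look too calcium-rich and lose to one with none detectable.

**Action:** Save face-on spectra and thin-film XRD patterns, then section and polish all four coatings. Obtain atomic Ca/P from the outermost 2 µm, using three line scans per coating at 12 kV and three points per micrometer. Keep both ratios on record. Make your cut from the section ranking, with XRD deciding which coatings contain hydroxyapatite.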